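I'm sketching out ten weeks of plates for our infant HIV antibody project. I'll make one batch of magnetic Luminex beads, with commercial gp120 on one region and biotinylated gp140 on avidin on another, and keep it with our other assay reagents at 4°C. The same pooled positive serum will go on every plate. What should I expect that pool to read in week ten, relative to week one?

I need to put single-use aliquots at −80°C the moment coupling is done, because I can't count on a flat control from refrigerated beads. Commercial gp120 can last up to two months there, but ten weeks exceeds even that. The biotinylated gp140 is the likelier one to wander, and it could finish higher or lower, so gp120 can't serve to correct it.

I'll block and store everything in PBS at pH 7.4 plus 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. No glycerol is needed. Some of both regions will stay in the fridge for comparison.

A day later, I'll thaw a tube and plate it beside the fridge beads, using a triplicate dilution series from a freshly thawed vial of the pool. I expect agreement about as close as my replicates. That won't tell me whether freezing curbs drift, so in week five I'll repeat the plate with a new coupling added to see whether either stock has moved.

If the frozen beads track the new ones better, I'll use them for all the infant results, thawing each tube only once.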